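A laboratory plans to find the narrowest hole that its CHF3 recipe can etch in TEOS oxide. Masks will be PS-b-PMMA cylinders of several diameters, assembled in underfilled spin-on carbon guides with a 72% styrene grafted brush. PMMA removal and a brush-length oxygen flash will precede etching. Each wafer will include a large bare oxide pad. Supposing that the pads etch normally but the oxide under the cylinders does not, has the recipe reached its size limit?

A faulty plasma run would be the first suspect, but normal etching of the pads excludes it. The weaker link is the assumption that an opening goes all the way down, when it forms in a vessel whose sides and base are different solids. One primer can leave those solids attracting different halves of a diblock. If the base attracts the core-forming half, it can take a separate layer of it, and the other halves, unable to detach, gather above and close off the core.

In this experiment the etchant would then meet polymer where the investigators believe that it meets oxide. They would judge the recipe less capable than it may be, and attribute to narrowness a failure caused by the mask.

No size limit can yet be concluded. A styrene-rich brush can turn carbon walls PS-wetting and leave a TEOS floor PMMA-wetting, conceivably because fewer chains graft to oxide. Beneath each apparently open hole there is then a PS plug, tens of nanometres thick, which survives both acetic acid and a brief flash. Take TEM cross-sections after PMMA removal for every mask geometry, since the thickness may vary. Give each a directional oxygen etch lasting its residue thickness divided by the in-hole rate, plus overetch. Verify that the floor is clear and the mask adequate, and only then repeat the CHF3 series.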